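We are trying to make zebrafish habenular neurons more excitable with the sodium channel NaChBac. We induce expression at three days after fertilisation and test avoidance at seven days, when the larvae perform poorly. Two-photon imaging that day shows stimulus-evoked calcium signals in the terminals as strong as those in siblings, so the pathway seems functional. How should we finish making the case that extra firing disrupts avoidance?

Four days of expression may be enough for terminal calcium to recover in neurons that scarcely spike. NaChBac can do this in fly Kenyon cells, although whether it does so in fish needs checking.

Patch somata in seven-day larvae and equally induced siblings without the channel. Inject increasing one-second currents and plot fast spikes against current, leaving out slow plateaus. Your explanation requires more spikes at matched current, and fewer would mean suppression. If patching is impractical, average evoked ΔF/F over every labelled cell body, including silent ones.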